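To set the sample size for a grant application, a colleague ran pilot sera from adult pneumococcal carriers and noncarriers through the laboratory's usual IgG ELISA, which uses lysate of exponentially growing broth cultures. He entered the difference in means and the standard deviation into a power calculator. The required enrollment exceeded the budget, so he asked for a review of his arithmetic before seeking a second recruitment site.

The effect size needs checking before the arithmetic does. Antibodies acquired through carriage generally recognize biofilm-grown pneumococci better than broth-grown ones, so his assay may have narrowed the separation between groups. Enrollment scales with the variance divided by the squared difference. At the same variance, halving the difference quadruples the number needed.

He should choose a strain that gives strong biofilm staining with crystal violet, then harvest both its washed 24-hour adherent layer and a broth culture at an optical density of 0.3–0.5. After identical lysis and a BCA assay, he should coat each at 2 µg/mL. Every pilot serum then goes on both coatings at an unsaturated dilution, alongside negative controls.

Next he should calculate the difference and variance separately for each coating, and base enrollment on the readout he will specify as primary. He cannot simply multiply his old values, because no conversion factor is established. Human evidence is sparse, and a higher signal need not separate his groups better. The repeated pilot will help show whether he needs another site.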